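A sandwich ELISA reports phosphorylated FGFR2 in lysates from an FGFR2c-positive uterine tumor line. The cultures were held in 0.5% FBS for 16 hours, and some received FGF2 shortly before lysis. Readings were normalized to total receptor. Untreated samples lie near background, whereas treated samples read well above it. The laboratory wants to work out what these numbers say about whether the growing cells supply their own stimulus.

Begin with a simple model of the reading at serum level s:

Y(s) = B + M × f(C(s) + X(s) + A).

Here B is background, M is the maximal response, and f rises from zero toward one as ligand increases. C is the cells' own FGF2, X represents activators in serum, and A is added FGF2.

The question concerns C during growth in 10% serum. Starvation is meant to remove X, and using it assumes that C stays constant. If FGF2 production needs serum, however, C falls too and Y approaches B. A large A still drives Y toward B + M. Cells with an interrupted loop and cells with no loop then give the same pair of readings. Separating them requires these steps.

1. **Preserve C.** Grow cultures to 60–70% confluence, wash, and give the primary set fresh 10% FBS for 16 hours. Give a parallel set 0.5%.
2. **Estimate B and M.** In each set, finish with 30 minutes of vehicle, 300 nM infigratinib, 10 ng/mL FGF2, or inhibitor plus FGF2. Include 5 µg/mL heparan sulfate in all. Vehicle minus inhibitor estimates basal FGFR activity. Because f saturates, added ligand may barely raise an already high reading.
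3. **Measure C independently.** Stain for cellular FGF2 in both sets where A is zero. If ligand and basal activity decline together while added FGF2 restores the reading, suspect that starvation broke the loop.
4. **Distinguish C from X.** Test whether full-serum activity outlasts washing and 30 minutes in low serum. Compare neutralizing anti-FGF2 with matched IgG to identify the ligand, and use FGF2 knockdown to establish its origin.

Nothing in the model requires C to fall. Evidence that it does is sparse, and laboratories differ, with FGF loops in some other cell types continuing serum-free. Use step 3 to check your line, and accept a starved negative only when ligand is maintained.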